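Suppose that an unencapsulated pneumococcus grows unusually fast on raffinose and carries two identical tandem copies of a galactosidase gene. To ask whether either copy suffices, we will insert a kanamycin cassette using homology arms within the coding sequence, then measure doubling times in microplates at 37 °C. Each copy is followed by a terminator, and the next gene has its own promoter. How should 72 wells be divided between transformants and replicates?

Polarity is the usual worry with a cassette, but the downstream gene here is transcribed separately. The allocation depends more on the fact that one procedure can make two different products, which look alike on the selection plate. Whenever outcomes are pooled unseen, their proportions are only assumed. If one dominates, extra replicates measure it ever more precisely while leaving the other untested.

Here the products are knockouts of the first and second copies. Should the second drive fast growth and the cassette turn up only in the first, every well would look parental, and we would wrongly declare that either copy suffices.

Identical tandem copies can yield knockouts at very unequal rates, and the important copy may never be recovered. The evidence comes from one locus and the cause is unknown, so check before allocating wells. Take about twelve clones from independent transformations. Pair a primer beyond the insertion site with one outside the duplication for the first copy, or across the junction for the second, and confirm that the duplication survives.

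If both mutants appear, three clones of each, where available, at nine wells apiece leave eighteen wells for the parent and blanks. If only one appears, assay three of those clones, conclude only about that copy, and spend the saved effort trying a homology arm specific to the other copy's position.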